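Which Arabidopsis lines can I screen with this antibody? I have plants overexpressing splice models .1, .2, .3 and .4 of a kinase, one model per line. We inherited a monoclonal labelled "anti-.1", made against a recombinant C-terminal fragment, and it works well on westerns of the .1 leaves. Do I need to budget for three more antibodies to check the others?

Splice model numbers identify transcripts, whereas antibodies bind protein. Two models can encode identical proteins or share part of a tail, so your label may understate the coverage.

Translate all four, group duplicates, and align them against the full fragment used for immunization. Expect detection wherever that fragment is intact. Partial matches need testing, so express them with tags beside a vector control and probe one blot in two channels, using your monoclonal and an anti-tag from another host. Buy additional antibodies only for proteins that lack the fragment altogether or give tag signal alone.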